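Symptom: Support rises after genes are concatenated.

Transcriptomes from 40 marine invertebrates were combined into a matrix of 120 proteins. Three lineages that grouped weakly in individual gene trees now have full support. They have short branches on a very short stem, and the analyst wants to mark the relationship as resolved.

Calling this resolved could mistake accumulated bias for history. Slow lineages can be left together when their faster relatives attract each other, and added sites can strengthen that error.

Order the taxa by unique substitutions at near-constant sites and by how many of 100 random sequences, introduced one per parsimony search, join them. Exclude branches taking 5% or more and recalculate through about four passes, uncovering moderate divergence. If the three always come lowest, rate alone predicts the group. Label it unconfirmed and look for shared indels or intron positions.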